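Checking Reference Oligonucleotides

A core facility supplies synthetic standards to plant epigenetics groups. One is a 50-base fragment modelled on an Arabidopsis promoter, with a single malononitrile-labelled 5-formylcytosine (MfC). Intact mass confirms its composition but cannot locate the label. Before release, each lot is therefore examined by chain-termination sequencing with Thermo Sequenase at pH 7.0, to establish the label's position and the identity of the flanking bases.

The quality of such a ladder depends chiefly on the balance of the two purine nucleotides. Although MfC is scored as T in conversion sequencing, it accepts both A and G at neutral pH. Incorporation of A makes the polymerase pause, so supplementing dATP produces short fragments that could be blamed on a faulty lot.

A suitable mixture restricts dATP to 37.5 µM and raises dGTP to 150 µM, with each pyrimidine dNTP at 75 µM. Primer (3 pmol), standard (4 pmol) and enzyme (2 U) are incubated in 10 µL for two hours at 60 °C.

| Tube | Terminator |
|---|---|
| 1 | 1.125 µM ddATP |
| 2 | 4.5 µM ddGTP |
| 3 | 2.25 µM ddCTP |
| 4 | 3 µM ddTTP |
| 5 | 112.5 µM 3,7-dideaza-ddATP |
| 6 | None |

The label is located by a band much stronger in tube 5 than in tube 6. Tube 2 cannot distinguish it from cytosine.

Support for this procedure is qualitative and confined to short synthetic DNA. Longer standards require the ratio to be rechecked by comparing stalled and complete products in tube 6.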